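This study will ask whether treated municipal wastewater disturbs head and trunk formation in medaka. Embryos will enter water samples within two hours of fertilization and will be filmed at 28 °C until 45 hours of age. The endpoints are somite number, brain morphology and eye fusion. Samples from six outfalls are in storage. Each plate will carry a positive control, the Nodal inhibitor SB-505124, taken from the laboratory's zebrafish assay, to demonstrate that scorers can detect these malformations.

Positive controls will be dosed later than the wastewater groups. Starting every well together would expose cleaving medaka to SB-505124, a timing that suits zebrafish but is reported to make medaka disintegrate. Such wells could not validate malformation scoring.

Control embryos will instead remain in clean medium until morphology confirms stages 10–11, the blastula period at approximately 6–8 hours. They will then receive 7.5 µM continuously, prepared as 7.5 µL of 10 mM stock in 10 mL. Solvent controls will start simultaneously, and the stage at addition will be logged.

Two proportions will be reported for each group: disintegrated embryos among all those exposed, and malformed embryos among those remaining intact. Scoring will begin at late segmentation. A plate will qualify when solvent controls develop normally and intact positive controls display somite loss and severe central nervous system defects. Cyclopia is expected often but will not be required in every embryo.

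Because support for this condition is limited, a preliminary plate will verify it in our strain. No equivalent stage sensitivity will be assumed for wastewater.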